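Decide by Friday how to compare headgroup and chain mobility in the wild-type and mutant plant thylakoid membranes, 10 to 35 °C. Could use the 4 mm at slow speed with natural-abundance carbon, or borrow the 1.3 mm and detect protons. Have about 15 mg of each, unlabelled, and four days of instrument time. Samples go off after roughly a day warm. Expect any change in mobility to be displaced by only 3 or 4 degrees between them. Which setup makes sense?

Use the 4 mm at about 5 kHz. Friction adds only a degree or two there, whereas a fast-spinning 1.3 mm can add tens of degrees, with gradients as large as the difference you want. It also holds only a few milligrams and can spin water out of the membranes.

1. Spend the first half day calibrating temperature with methanol or lead nitrate at your working speed and gas flow, and setting up on spare thylakoids or lipid.

2. Pack both samples in sealed, centred inserts with matched buffer and hydration. Keep them cold and dark until needed.

3. Run paired 13C refocused INEPT and CP spectra, with about 1 ms contact and a 2 to 3 second recycle delay. INEPT shows mobile segments and CP ordered or rigid ones. Follow galactose near 104 and 69 to 76 ppm, and chains near 30 and 128 to 132 ppm. Keep decoupled acquisition to about 20 ms to limit heating.

4. Give each sample about 20 hours, going upwards from 10 to 35 °C in 2.5 degree steps. That allows ten minutes of equilibration and about 90 minutes of acquisition per point. Add a quick proton spectrum each time, since fluid lipids give useful lines even at this speed.

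5. Finish by repeating 10 °C to check for damage. Compare the midpoints of the INEPT to CP ratio curves, or their horizontal offset if the change is gradual.

6. Use the remaining time for repeats, ideally on fresh preparations, because batch variation could mimic a 3 degree shift.

The main risk is carbon sensitivity, especially if 15 mg is wet weight, so try an hour at 10 °C before Friday if you can. If it is weak, follow proton linewidths and sideband intensities on the 4 mm in 2 degree steps, with longer carbon runs at three temperatures. Borrow the 1.3 mm only if you later need the rigid protein signals.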